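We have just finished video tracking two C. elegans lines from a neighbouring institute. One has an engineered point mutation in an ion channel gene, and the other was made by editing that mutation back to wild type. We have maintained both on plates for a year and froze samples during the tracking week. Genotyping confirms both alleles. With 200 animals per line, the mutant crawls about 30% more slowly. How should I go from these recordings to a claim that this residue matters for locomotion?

First establish that the corrected line really shares the mutant's background. Founding a line from one worm can fix whatever variants it carried, a year of propagation adds more, and plates can be mislabelled. Genotyping the channel misses all of this. Tracking more animals only sharpens the estimate of a difference whose cause is still unknown.

1. Obtain whole-genome sequences from the samples frozen during tracking, expanding them as little as possible. Add the original parent if the institute has it.
2. Map all reads to the same reference. Confirm the edit, then call substitutions, indels, large deletions and inserted foreign DNA. Keep a list of repetitive regions that cannot be assessed.
3. Annotate each variant's effect on coding sequence, and compute its frequency as supporting reads divided by all reads at that position. Intermediate values suggest that it is still segregating.
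4. Compare the lines with each other, which is the decisive step. The corrected line should retain essentially all the mutant's near-fixed variants away from the edit. Shared variants cannot by themselves explain the speed gap, but unshared ones could. If each has many of its own, ask how the lines were derived and kept.
5. If the edit is the sole difference, attribute the slowing to it, after considering overlapping or nearby genes. A parent shown by sequencing to match is an equally good control.
6. If other differences appear, remake both lines from one founder and sequence again, because fresh lines can also acquire changes. Alternatively, test whether independently made mutants are slow while several lines with the normal residue are not. A suspect variant also present in a line of normal speed is unlikely to be the only cause.

Many background variants do nothing measurable, so finding some would not refute your idea. For now, report the 30% difference between lines, adding that only the channel locus was checked and other mutations remain possible explanations.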